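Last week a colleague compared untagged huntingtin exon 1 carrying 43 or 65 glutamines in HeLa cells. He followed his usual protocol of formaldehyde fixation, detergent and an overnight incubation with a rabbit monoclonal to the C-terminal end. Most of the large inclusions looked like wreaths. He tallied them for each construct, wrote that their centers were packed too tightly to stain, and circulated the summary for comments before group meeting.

Both the tally and the explanation are premature, because wreaths can depend on the clone used. He should repeat the stain with a mouse antibody to the pure proline repeats added, still without retrieval, trying several clones on both constructs. He should then overlay intensity traces across each inclusion and recount using both channels, since either antibody may miss some. Mouse signal throughout a rabbit wreath would undercut his packing argument and point to different epitope availability inside. Wreaths with every clone would leave the cause undecided.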